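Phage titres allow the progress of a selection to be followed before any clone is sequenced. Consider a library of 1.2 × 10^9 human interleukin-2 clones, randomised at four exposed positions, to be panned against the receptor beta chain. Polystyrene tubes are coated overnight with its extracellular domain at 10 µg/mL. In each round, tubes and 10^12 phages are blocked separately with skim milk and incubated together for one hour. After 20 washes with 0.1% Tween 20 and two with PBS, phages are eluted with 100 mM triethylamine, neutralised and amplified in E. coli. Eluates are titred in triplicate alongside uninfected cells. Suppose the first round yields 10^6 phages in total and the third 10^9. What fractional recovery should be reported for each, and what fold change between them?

The fractional recovery is 10^-6 (0.0001%) in the first round and 10^-3 (0.1%) in the third, a 1,000-fold increase.

Recovery is the number of phages eluted divided by the number applied. For the first round this is 10^6/10^12, or one phage in a million, and for the third it is 10^9/10^12, or one in a thousand. The ratio is 10^-3/10^-6 = 1,000. Because the input is the same in each round, this also equals the ratio of the outputs. The library size of 1.2 × 10^9 does not enter the calculation, although it tells us that each original clone was represented by about 800 particles on average at the start. Triplicate titres establish the counting precision, and the uninfected cells check that the colonies counted arise from phage infection.

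One might wonder whether the rise reflects generally sticky variants. To dominate, these would have to bind the tube despite milk protein competing both on the surface and in solution, and then survive 20 detergent washes. They would also have to outcompete true binders in a library built on a natural ligand of the coated receptor, with only four positions changed. That makes stickiness an unlikely explanation for the bulk of the increase. Nor would it alter the figures requested, since recovery counts the phages retained and makes no claim about the affinity of any individual clone.

Coating, washing and elution are held constant, so the rounds can be compared directly. A low initial recovery followed by a rise of three orders of magnitude is the pattern expected when binding clones take over a population. The selection should be reported as progressing from 10^-6 to 10^-3 recovery, and the third-round output is ready for picking and sequencing clones.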